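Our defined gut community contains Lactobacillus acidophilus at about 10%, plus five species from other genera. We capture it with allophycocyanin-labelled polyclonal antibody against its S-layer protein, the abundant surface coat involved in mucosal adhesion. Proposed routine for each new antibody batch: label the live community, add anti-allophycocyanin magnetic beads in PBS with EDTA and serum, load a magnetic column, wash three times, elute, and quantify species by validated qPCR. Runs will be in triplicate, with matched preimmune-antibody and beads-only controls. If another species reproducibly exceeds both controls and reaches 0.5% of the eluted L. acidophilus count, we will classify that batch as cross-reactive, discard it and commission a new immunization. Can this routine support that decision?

Let's see what could put another species in that eluate. Cells could stick to the beads or lodge in the column, but the beads-only control measures that. They could bind immunoglobulin or allophycocyanin regardless of specificity, but the matched preimmune antibody covers that. Serum might bring its own antibacterial antibodies, though it is present in every arm, so any direct sticking it causes should appear in the controls too. The qPCR is validated, and triplicates should deal with an occasional poor wash.

Then there's the captured cell itself. We're using the S-layer as a handle, but it is an adhesive coat, and lactobacilli can coaggregate with other genera. Once the column holds L. acidophilus, it also holds whatever is attached to it. The antibody could add to this by agglutinating its target and trapping neighbours in the clumps. And since the coat is attached noncovalently, some might shed onto other cells, which a perfectly specific antibody would then label.

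Would either control show any of that? Neither retains much L. acidophilus, so its passengers would wash through with it. A passenger would therefore exceed both controls, reproducibly, just as a cross-reactive species would.

Perhaps the buffer and washes remove them? EDTA weakens adhesion that depends on divalent cations, but it needn't break hydrophobic or other protein-mediated contacts, and column washes mainly remove free cells. Your threshold is only one partner per two hundred target cells, so a few mixed clumps could reach it. We don't know that this happens in your community, but nothing here excludes it. If it does, you'd discard a good batch, pay for another immunization, and probably see the replacement fail the same way.

What separates the explanations is that true cross-reactivity should persist when L. acidophilus is absent, whereas carriage, trapping and coat transfer all need it there. With a defined community, that is easy to arrange.

So the routine can flag a batch, but it can't justify discarding one. When a batch is flagged, repeat the capture and both controls on the other five species, grown without L. acidophilus and loaded at matching numbers. Compare each species' recovery as a fraction of its input, and discard the batch only if comparable antibody-dependent capture persists.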